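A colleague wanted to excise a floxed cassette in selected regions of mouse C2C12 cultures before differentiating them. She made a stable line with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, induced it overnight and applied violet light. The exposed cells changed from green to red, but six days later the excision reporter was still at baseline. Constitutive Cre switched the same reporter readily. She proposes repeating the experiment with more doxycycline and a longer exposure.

I would rebuild the fusion before increasing either dose. The colour change shows that light arrived, and the positive control clears the reporter. Neither shows that working Cre was released.

Her enzyme stays anchored until both PhoCl units separate. If, for illustration, each does so independently a quarter of the time, only one molecule in sixteen escapes. This explanation is plausible but unproven, and she should also check that her Cre includes its first 16 residues.

The replacement should read Cre-PhoCl-ERT2-linker-ERT2, beginning with the intact, unfused N-terminus of Cre. It keeps two retention domains but needs just one break.

Because it will leak somewhat, she should aim for modest expression. She can select weakly green cells, add the reporter afterwards, and try 2-10 nM doxycycline for 24 hours. Straight after washout, she should begin three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart. Success means that excision on day five or six clearly exceeds that in doxycycline-only, light-only and untreated cultures. These settings will need retuning for myoblasts.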